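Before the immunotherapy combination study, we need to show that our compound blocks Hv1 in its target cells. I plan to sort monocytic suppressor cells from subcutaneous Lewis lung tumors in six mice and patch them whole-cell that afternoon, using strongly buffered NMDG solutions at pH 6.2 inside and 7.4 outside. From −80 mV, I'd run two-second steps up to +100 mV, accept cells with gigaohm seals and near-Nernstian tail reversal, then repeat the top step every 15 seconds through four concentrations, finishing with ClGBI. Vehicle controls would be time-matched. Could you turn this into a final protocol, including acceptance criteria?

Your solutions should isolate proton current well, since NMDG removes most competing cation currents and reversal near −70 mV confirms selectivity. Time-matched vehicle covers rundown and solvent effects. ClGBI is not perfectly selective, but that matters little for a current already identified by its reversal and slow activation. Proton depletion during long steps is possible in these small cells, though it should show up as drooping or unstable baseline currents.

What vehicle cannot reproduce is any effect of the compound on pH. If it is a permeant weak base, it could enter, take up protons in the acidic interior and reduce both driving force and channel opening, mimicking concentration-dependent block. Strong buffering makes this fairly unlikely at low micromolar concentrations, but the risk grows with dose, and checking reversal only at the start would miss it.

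Any reversal test presumes that a genuine cell could pass it. Would one this small? Principles suggest that leak might swamp its tails, but it took experiments, still few in number, to indicate that these cells often yield under 100 pA and read well short of Nernst. Repeated two-second steps also seem to destabilize them. You can check both in a few untreated cells.

Move the reversal and alkalinization checks to granulocytic cells from the same tumors, which offer larger currents and indirect support. In monocytic cells, hold at −80 mV and ramp from −60 to +150 mV over two seconds every 15 seconds. Correct each sweep with a line fitted from −60 to −30 mV, then read near +145 mV. Accept stable, well-sealed cells whose current clearly exceeds correction error and shrinks reversibly in acidic bath. Back at pH 7.4, test one or two concentrations, ending with 200 µM ClGBI to support identity. Express inhibition against baseline and time-matched vehicle, with the mouse as replicate.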